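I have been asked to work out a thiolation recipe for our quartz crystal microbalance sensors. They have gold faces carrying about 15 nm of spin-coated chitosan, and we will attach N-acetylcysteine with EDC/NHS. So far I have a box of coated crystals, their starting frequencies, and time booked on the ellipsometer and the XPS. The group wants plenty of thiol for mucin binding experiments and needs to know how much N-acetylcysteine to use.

My first thought is to take whichever crystal shows the most sulfur. But the chitosan is only adsorbed, and thiols bind gold. Excess reagent could displace the coating, so a jump in sulfur might mean I have stripped the sensor. Frequency alone will not settle this, because it gives only the net mass change. I need to establish that the film survives before I compare loading.

1. I will cover 0.4–20 mg/mL with 0.2 M EDC and 0.05 M NHS for one hour at 37 °C. My controls will be buffer alone, EDC/NHS alone and, to reveal adsorption, thiol alone. Each complete mixture must be near pH 6.5, since acid dissolves chitosan.

2. I will measure dry thickness. Anything thinner than the buffer control has lost film. Falling below only the EDC/NHS control could just mean fewer EDC adducts.

3. I will keep Au 4f in the quantification. An intact coating should show under roughly half a percent gold, and rising gold with thinning means detachment.

4. I will fit S 2p for gold thiolate near 162 eV, thiol or disulfide near 164 eV, and oxidized sulfur or MES residue at 168–169 eV.

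5. I will reject conditions with either film loss or thiolate. Thinning starts before thiolate is detectable, so a clean sulfur spectrum is not enough.

6. For the survivors, I will multiply total sulfur by the 164 eV area fraction and take the lowest concentration on the plateau. Damaged films get no loading figure, since even their non-thiolate sulfur may not be on chitosan.

7. I will soak the chosen coating for a week in our running buffer and recheck thickness and thiol.

Around 4 mg/mL is a reasonable first guess, but its support is thin, and displacement is an inferred explanation. My own thickness and gold readings will decide.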